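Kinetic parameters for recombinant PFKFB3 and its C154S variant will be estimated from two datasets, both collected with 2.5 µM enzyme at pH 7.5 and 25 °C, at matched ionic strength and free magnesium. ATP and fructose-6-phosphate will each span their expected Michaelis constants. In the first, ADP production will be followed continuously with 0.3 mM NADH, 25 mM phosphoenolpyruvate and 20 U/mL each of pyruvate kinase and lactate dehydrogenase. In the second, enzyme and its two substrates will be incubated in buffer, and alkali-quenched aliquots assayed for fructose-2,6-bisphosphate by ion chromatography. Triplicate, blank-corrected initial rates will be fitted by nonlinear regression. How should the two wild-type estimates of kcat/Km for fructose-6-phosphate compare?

Let's start with what we count. Each kinase turnover makes one ADP and one fructose-2,6-bisphosphate, so the methods should agree if the enzyme behaves identically in both mixtures. We have matched pH, temperature, ionic strength and free magnesium, but only the coupled assay contains 25 mM phosphoenolpyruvate.

That matters because phosphoenolpyruvate is an inhibitor of 6-phosphofructo-2-kinases, including PFKFB3, and can occupy the fructose-6-phosphate site. If we treat it as competitive, we divide kcat/Km by one plus the inhibitor concentration over Ki. To keep the loss below about 20%, we would need a Ki above 100 mM, whereas inhibition in this family occurs at roughly submillimolar to low millimolar concentrations. An illustrative Ki of 1 mM gives us a 26-fold drop, and even 5 mM gives sixfold. We could still get excellent hyperbolic fits, and neither blanks nor magnesium matching would remove the bias.

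Could the direct assay be pulled down just as far? It lets ADP accumulate, and any bisphosphatase activity removes the product we measure. But early sampling at low conversion limits product inhibition, PFKFB3 is a very weak bisphosphatase, and the product is stable in alkali. We would not expect those losses to approach severalfold.

So we should expect the coupled assay to give a substantially lower wild-type kcat/Km, roughly severalfold to tens of times lower, mainly through a higher apparent Km for fructose-6-phosphate. Our planned substrate range may then fall well short of saturation. The chromatographic value is the better estimate for the uninhibited enzyme. We can confirm the cause by adding 25 mM phosphoenolpyruvate to that assay, then lower it in the coupled assay to roughly 0.2 to 1 mM, checking that coupling stays fast and extrapolating to zero inhibitor. We should do this for C154S too, since its sensitivity may differ.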